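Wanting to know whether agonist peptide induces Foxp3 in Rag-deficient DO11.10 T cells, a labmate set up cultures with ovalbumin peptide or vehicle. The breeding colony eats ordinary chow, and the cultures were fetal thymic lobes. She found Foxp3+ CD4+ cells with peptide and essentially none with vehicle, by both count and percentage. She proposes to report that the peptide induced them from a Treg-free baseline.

Report the result as proposed. A hidden baseline is a concern in the intestine, where ovalbumin-naive mice of this strain can exceed wild-type Treg percentages despite essentially none in the thymus and few in the spleen. That population depends partly on diet and looks thymic by Helios, Neuropilin-1 and demethylation. Labs differ in finding it, so work in whole animals needs a check of each tissue and diet. Her cells developed in isolated fetal thymus and never encountered the gut. The vehicle lobes are the right control, and the ordinary comparison stands.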